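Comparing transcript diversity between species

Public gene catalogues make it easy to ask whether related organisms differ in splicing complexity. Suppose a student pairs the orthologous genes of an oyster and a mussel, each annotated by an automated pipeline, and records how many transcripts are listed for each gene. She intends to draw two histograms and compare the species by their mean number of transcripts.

Her first job is to examine the upper end of each full catalogue. An abrupt edge, such as the maximum of ten in Ensembl's release 112 salmon annotation, suggests that software may have discarded further transcripts. Raw means could then reflect pipeline settings.

Where an edge appears, its value is a lower bound. She should pool counts at or above the lowest such edge in both species, report each pooled fraction, and compute both means from the remaining genes. Those means describe only that remainder, and neither catalogue proves how many isoforms the animals make.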